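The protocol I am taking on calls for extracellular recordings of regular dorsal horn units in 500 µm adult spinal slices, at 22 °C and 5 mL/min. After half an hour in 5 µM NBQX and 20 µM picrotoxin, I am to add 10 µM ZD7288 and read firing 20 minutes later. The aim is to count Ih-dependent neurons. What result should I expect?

What catches my eye is that each cell gets one chance to respond, at a time that suits quicker preparations. Anything capable but slow will then be entered as a negative. I remember that stimulated horse blood reaches its peak oxidant output far later than is reported for several other mammals. The reason is unknown, but using their recording window makes a late response look small.

My borrowed window comes from thin, warm slices. In thick, cool ones, this concentration can need 70–90 minutes to suppress Ih almost entirely, with slow access to deep cells probably contributing. So I expect too few inhibited units, though I can't say how many too few. I might wrongly decide that most regular firing runs without Ih.

I will change the application to 90 minutes and take the rate from minutes 85–90, counting a fall to 20% of control or less as inhibition. On that schedule, roughly three quarters of the regular units that survive synaptic blockade should qualify. Equally long vehicle recordings will check for rundown. Because the onset is only loosely established, I will also clamp a few neurons at my recording depth, temperature and flow, and set the exposure by when block of the current itself levels off near completion.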